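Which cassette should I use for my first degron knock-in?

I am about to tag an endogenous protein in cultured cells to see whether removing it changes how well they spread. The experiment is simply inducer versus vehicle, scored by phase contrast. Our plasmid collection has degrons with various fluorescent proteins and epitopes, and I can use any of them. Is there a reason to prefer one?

Most people grab the GFP version because it makes sorting and checking degradation easy. But that fusion can partly disable the target. If spreading needs high activity, your vehicle cells are already impaired, and the inducer effect can vanish even though depletion works and other readouts change. Since you aren't imaging the protein, use a linker, a minimal degron and HA. Select with a separate drug marker, genotype clones and blot for HA. Then confirm that uninduced cells spread like the untagged parent, because even a small tag can hurt.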